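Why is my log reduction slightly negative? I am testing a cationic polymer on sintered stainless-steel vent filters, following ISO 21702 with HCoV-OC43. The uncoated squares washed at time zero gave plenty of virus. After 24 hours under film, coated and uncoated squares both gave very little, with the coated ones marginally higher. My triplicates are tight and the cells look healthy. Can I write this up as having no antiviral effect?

Numbers like these arise when the reference surface loses as much virus as the test surface. Your reduction measures only improvement over steel, and bare steel filter can cut recoverable OC43 more than ten-thousandfold in a day of wet contact. A working coating can therefore score zero or less. Your large loss since time zero calls for another run.

1. Inoculate coated squares, uncoated squares and at least three empty sterile plastic dishes. Match the inoculum, film, incubation and recovery. The plastic is the essential addition, because it shows what time alone does. Recover extra uncoated squares immediately.

2. Calculate mean log₁₀ titres per cm² for time zero (U₀) and for incubated plastic (P), uncoated (U) and coated (C) surfaces.

3. Report background decay as U₀ − P, substrate activity as P − U, the coated article's activity as P − C, and the standard reduction as U − C.

4. Compare the actual titres with your detection limit and the standard's minimum control recovery. If U lies far below P, suspect the steel. If both have collapsed, shorten the exposure.

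5. If the steel is active, place 75 µL of virus on 2.5 cm squares of each type and on plastic. Let it dry uncovered in a safety cabinet for about three hours, then recover and titrate. Steel can be inactive under these conditions, but confirm that U is near P before assigning U − C to the polymer.

In your write-up, mark P − C as a departure from ISO 21702 that may include the action of exposed metal. Lower recovery can also mean that virus is trapped in the pores, and your coated filter could prove active while still being worse than bare steel when wet. The evidence behind this advice covers a single filter material, and other viruses can survive far better on it, so check each virus, substrate and exposure separately.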